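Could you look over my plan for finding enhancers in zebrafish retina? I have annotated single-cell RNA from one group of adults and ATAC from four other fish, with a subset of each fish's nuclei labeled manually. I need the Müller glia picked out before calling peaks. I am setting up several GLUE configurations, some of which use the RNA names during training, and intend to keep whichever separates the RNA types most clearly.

Choosing by RNA separation could select the model that mislabels more ATAC nuclei. An added RNA classifier rarely improves transfer and tends to hurt GLUE, even on shared types.

Train without labels, then let each ATAC nucleus's 30 nearest RNA neighbors vote. Because this expectation comes from mammals, check it using original loss + λ × RNA cross-entropy against λ = 0, with identical seeds and voting. Tune on two fish and measure mean per-type recall on the other two's manual ATAC labels. Accept supervision only if its gain exceeds run-to-run variation.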